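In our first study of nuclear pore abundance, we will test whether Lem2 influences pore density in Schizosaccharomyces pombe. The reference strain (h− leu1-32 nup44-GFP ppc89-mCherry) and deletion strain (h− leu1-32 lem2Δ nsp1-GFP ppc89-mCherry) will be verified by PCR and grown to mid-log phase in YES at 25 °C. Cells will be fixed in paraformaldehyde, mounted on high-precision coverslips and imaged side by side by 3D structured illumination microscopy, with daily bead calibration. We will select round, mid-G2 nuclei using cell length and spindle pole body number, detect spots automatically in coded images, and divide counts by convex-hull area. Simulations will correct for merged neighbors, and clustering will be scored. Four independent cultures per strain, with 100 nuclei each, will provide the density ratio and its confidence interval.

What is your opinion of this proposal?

A convincing density difference could emerge from this experiment even if Lem2 had no effect, provided something else made pores easier to count in one strain. Optical drift and observer bias are unlikely sources, given side-by-side imaging, daily calibration and automated detection. Cell cycle differences are reasonably handled by length and spindle pole body number.

Nuclear geometry deserves more thought, because losing Lem2 can deform the envelope, and a convex hull underestimates a folded surface. Selecting round nuclei limits that error, although it restricts the conclusion to those nuclei. Clustering could hide pores by merging their signals, but the simulations and clustering scores should expose a substantial problem.

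The genotypes contain a difference that none of these checks addresses. The reference carries Nup44-GFP, whereas the deletion carries Nsp1-GFP. Both proteins belong to the central channel, but Nsp1 also associates with the Nup82 complex, so their copy numbers per pore need not match. A brighter label would lift more pores above the detection threshold and change how neighboring spots are separated. Either fusion could also mildly disturb pore assembly. PCR would confirm the intended strains, the beads would confirm the optics, and all four cultures would reproduce the same bias with a narrow confidence interval. Simulating merged neighbors would not correct for undetected dim pores or a biological effect of the tag. The two markers might give similar counts, but a first study has no established baseline showing that they do.

The proposal therefore risks attributing a marker effect to Lem2, or masking a real effect. The confounding is certain, although its size is unknown. One change is warranted before imaging: delete lem2 in the nup44-GFP ppc89-mCherry reference strain and compare that derivative with its parent, so that both carry the same tagged allele. With the markers matched, the remaining procedure is very likely to give an interpretable density ratio.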